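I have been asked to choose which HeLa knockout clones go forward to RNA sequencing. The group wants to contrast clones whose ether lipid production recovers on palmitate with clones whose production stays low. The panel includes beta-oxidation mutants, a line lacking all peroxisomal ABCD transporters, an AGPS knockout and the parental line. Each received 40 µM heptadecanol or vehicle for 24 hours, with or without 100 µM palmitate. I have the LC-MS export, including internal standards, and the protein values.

These peaks arise because cells build the odd-chain alcohol into new ether lipids, which end up in both phosphatidylethanolamine (PE) and phosphatidylcholine (PC). Each peak reflects net incorporation, so it depends on what happens to that lipid class as well as on the peroxisome.

That could decide my sequencing groups. Palmitate can bring a beta-oxidation mutant's ether PE almost back to normal while its ether PC stays put. Sorting on PC would place that clone among the nonresponders. Palmitate also markedly reduces parental ether PC labeling, so a combined score would both understate fold recovery and lower the benchmark. I will sort on PE.

1. I will extract PE(O-39:7) as the deciding marker and PC(O-37:4) as a separate, secondary one. Both must be abundant and rise with labeling time, which may require a short time course. Odd-chain diacyl lipids stay out because they form without peroxisomes.
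2. I will calculate (marker area / class standard area) × standard amount / mg protein, using PE(14:0/14:0) or PC(14:0/14:0), and report arbitrary units.
3. From each labeled value, I will subtract the value without heptadecanol for the same clone and palmitate condition.
4. I will identify responders by the rise in their own corrected PE marker, then compare the level reached with both untreated and supplemented parental cells.
5. I will check that other labeled ether PE species follow, that the AGPS knockout makes almost nothing, and that the ABCD-deficient line is not rescued.
6. I will inspect palmitoyl diacyl PC. If it rises as other PC species fall, displacement within PC is plausible, though that mechanism is unsettled.

Support for the class difference is limited to one dose and time in HeLa, so I will plot both markers for every clone before submitting the sequencing list.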